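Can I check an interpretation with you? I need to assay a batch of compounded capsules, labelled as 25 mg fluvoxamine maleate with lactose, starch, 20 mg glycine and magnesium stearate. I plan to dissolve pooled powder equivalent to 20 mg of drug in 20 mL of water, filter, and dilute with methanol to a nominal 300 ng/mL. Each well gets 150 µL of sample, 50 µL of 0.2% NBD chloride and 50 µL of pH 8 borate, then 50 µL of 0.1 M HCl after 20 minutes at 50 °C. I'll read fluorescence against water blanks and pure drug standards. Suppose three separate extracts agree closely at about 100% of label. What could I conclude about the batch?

Let's follow the powder. Our 20 mg of fluvoxamine maleate brings 16 mg of glycine with it, and both dissolve in 20 mL of water. Filtering removes starch and magnesium stearate, while lactose passes through but has no amine and is far too dilute in the well to matter. After the methanol dilution, we have a nominal 300 ng/mL of drug and 240 ng/mL of glycine, which stays dissolved at that level.

Now we add NBD chloride, which labels fluvoxamine's primary amine. Glycine has one too, and gives a similarly fluorescent adduct. With molecular weights of about 434 and 75, each well holds roughly 0.1 nmol of drug and 0.5 nmol of glycine. We supply about 500 nmol of reagent, so neither is starved. The acid suppresses fluorescence from hydrolysed reagent, but nothing separates the two adducts, and neither our water blanks nor our standards contain glycine.

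How much would matter? Glycine may react more slowly at pH 8, but at a 4.6-fold molar excess, just 2% of the drug's response per mole adds about 10% to the result. Roughly a fifth would supply the entire signal. We should expect a correctly filled capsule to read well above label.

So we cannot conclude that the batch meets label. A reading of 100% suggests substantially underfilled drug or poor recovery, with glycine making up the signal, and agreeing extracts show only precision. We should run a glycine-containing placebo, alone and spiked with drug, and assay the batch by HPLC-UV before accepting it.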